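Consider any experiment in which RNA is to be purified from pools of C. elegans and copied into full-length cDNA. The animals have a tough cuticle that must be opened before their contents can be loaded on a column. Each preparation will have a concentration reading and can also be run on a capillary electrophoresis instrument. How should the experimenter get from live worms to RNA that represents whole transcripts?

Concentration measures mass. Cutting a transcript into pieces preserves its mass while destroying it as a full-length template, so equal yields do not imply equal quality.

Worm extraction produces exactly this mismatch. Heating the animals in detergent and proteinase K before shearing gives a normal yield with an RNA Quality Number around 5 out of 10. Changing the shearing device does not help, so the change must come earlier. The buffer, heat with magnesium, and the absence of RNAlater are all possible causes. Avoiding all three gives a score around 10.

It follows that you should leave the worms undigested, protected and cold. Put them in 30 µL of RNAlater into a precooled 2 mL tube with a 5 mm steel bead. Allow 15 minutes on dry ice and 2 at room temperature. Mill with 600 µL of RLT for 4 minutes at 50 Hz, then spin for 3 minutes at 16,873 × g. Combine the supernatant with an equal volume of 70% ethanol, purify on an RNeasy Mini column, and elute in 30 µL of water for cDNA synthesis.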